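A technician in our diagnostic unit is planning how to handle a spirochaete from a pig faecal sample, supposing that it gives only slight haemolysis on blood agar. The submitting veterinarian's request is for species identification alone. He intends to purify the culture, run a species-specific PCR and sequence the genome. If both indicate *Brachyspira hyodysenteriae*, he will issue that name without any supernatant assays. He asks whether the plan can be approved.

His plan is sound. A slight zone calls for more work when the laboratory means to classify the isolate as weakly haemolytic. A *B. hyodysenteriae* isolate can appear weak on plates and in supernatant at OD600 0.25 but equal the strong reference B78T at 0.55, so that classification needs a retest at the higher density.

This veterinarian wants only the species. The PCR and genome establish it independently of haemolysis, and the name would be the same whether or not a denser culture reached the reference level. Further broths would only delay the answer.

He should confirm that the subculture is pure, run the PCR with its positive and no-template controls, and compare the assembled genome with *Brachyspira* type-strain genomes in the usual way. The zone's appearance can stay in the bench record as an observation on that agar, with no haemolysis category on the report.

The plan is approved as written. When PCR and sequence agree, he should report *B. hyodysenteriae* and close the request.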